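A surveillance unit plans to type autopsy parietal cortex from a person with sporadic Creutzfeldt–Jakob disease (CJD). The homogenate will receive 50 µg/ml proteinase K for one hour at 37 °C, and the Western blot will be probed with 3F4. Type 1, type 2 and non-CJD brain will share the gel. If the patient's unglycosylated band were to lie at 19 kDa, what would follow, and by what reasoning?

The reading follows from the way the bands are made.

1. **Begin with the tissue.** The homogenate contains normal prion protein and its misfolded form. Proteinase K destroys the normal protein and trims the resistant abnormal protein to a core.

2. **Relate the core to the type.** The two types are trimmed at different places. Type 1 leaves an unglycosylated core of about 21 kDa, and type 2 leaves one of about 19 kDa.

3. **Choose the band to measure.** Each core carries two, one or no sugar chains, which produces three main bands. The lowest of these has no sugar to add to its mass, so it reports the core size directly.

4. **Ask whether size reflects type under these conditions.** That link fails when brain is digested mildly, at 5–10 µg/ml, and probed with antibody 1E4. Type 1 then shows a band near 19 kDa, as can protease-sensitive abnormal protein. Above 25 µg/ml, type 1 is dominated by its usual 21 kDa band. This unit is using 50 µg/ml with 3F4, which are conventional typing conditions, so the misleading low-dose band is not at issue.

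5. **Verify the run.** Compare the controls at the same load and exposure. The type 1 lane should show 21 kDa and the type 2 lane 19 kDa, demonstrating that the gel separates them. The non-CJD lane should be blank, demonstrating that normal protein has been cleared. A run that misses any of these must be put right before it is read.

6. **Place the patient's band.** Find the dominant unglycosylated band and compare it with the two positive controls. A band at 19 kDa will align with the type 2 control and sit below the type 1 control.

The ordinary inference therefore holds, and no dose series is needed. With correct controls and a dominant 19 kDa band, report type 2.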